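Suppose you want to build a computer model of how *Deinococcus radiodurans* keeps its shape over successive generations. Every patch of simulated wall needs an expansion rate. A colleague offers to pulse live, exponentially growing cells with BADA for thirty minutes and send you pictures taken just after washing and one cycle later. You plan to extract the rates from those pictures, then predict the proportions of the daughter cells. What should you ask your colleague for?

Ask for a membrane stain in the same cells, because your model inherits whatever the pictures omit. That BADA pulse lights up the perimeter, yet the partition between sisters can stay invisible. Both kinds of wall expand. Feed in the green alone, and you may build a cell whose septal wall never grows, then distort your other parameters to compensate.

Your colleague should use 31 µM BADA in TGY2x, shaking at 30 °C, and add 15 µM Nile Red halfway through the pulse. After rinsing, they image separate aliquots at zero and roughly 130 minutes, since repeated two-laser exposure can arrest growth.

How do you get rates? Here is one usable way, with no claim to being the best. Take freshly separated, elliptical pairs lacking notches or new septa, starting with ones that are green all round and only red across the middle. Fit ellipses to the membranes. Compare green and red-only lengths across the interval, ignoring septa made in between.

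Then give the wall that began as septum its own expansion term.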